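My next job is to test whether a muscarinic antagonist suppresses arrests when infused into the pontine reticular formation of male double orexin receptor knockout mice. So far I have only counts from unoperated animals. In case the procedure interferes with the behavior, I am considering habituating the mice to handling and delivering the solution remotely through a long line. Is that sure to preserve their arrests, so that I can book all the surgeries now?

No. Both are reasonable things to try, but neither is an established remedy.

What I am guarding against is that cannulation plus vehicle shortly before recording can nearly abolish arrests in these very mice, even with wheels and a week of recovery. The loss can reach about 95%, though that is a rough figure from sparse counts. If I plan from unoperated animals, I may have nothing to suppress, and an inactive drug could look excellent against the preoperative rate.

My precautions assume that handling stress is responsible. It might be, but so might local disturbance of the atonia circuits. The cause is unknown, so I need measurements.

First, I will take four to six mice with reliable arrests and record them before surgery, after recovery without infusion, and after vehicle, twice at each stage if possible. I will score wheel running too, since lower activity might contribute.

Second, I will see where any fall occurs. If it comes only with infusion, I will try habituation, remote delivery or a longer delay. If the implant alone brings it on, I will try longer recovery, smaller hardware or another trajectory. After any change, I will measure again.

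Third, I will size the study from the final vehicle rate and give both treatments to the same implanted mice. My starting schedule is one week of recovery, then treatments in random order, four or five days apart. Each infusion is 50 nl over 6 minutes, given 30 minutes before a three-hour recording that begins 30 minutes before lights-off. That schedule does not itself prevent the loss.

Frequent, stable arrests after vehicle would let me proceed without a discount. If they stay near zero, I will reserve the cannulas for testing increases or their blockade, and study suppression intraperitoneally, where saline leaves enough arrests. For now, I am booking only the pilot surgeries.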